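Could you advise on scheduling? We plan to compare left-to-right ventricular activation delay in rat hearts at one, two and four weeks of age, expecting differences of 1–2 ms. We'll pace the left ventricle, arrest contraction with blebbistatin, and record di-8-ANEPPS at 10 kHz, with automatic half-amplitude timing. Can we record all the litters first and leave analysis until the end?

Motion is the usual worry, but your blebbistatin should deal with that. I'm more concerned that you'll sample a thin structure with other active tissue just behind it. When a method pools neighbours, what belongs to one is attributed to the other. Microbiologists meet this when they culture whole lymph nodes and count bacteria lodged in the capsule as having entered the tissue within.

Your unintended sample could be the septum. In mouse hearts paced from the left, it's probably the source of a slow second phase in right ventricular upstrokes, which delays half-amplitude times by about 2 ms. In young rats that's only a suspicion, but an error that changed as the wall thickened could pass for maturation.

Analyse the first heart at each age before continuing. Inspect minimally filtered traces for a fast rise followed by a slow climb, retime all sites at the derivative peak of the fast rise, and map the difference between timings. In mice this removes only about half the error, so have unipolar electrodes ready on those days. If optical times trail the steepest electrical downstroke at two-phase sites, book electrodes for the remaining litters too.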